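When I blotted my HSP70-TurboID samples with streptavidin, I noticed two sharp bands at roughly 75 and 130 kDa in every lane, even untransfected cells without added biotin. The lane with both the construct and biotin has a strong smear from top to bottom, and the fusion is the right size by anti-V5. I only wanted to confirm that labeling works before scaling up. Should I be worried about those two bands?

No, those bands are expected. They are endogenous carboxylases that carry covalently attached biotin, so streptavidin detects them in essentially any mammalian lysate. The band near 130 kDa is pyruvate carboxylase, and the one near 75 kDa contains the alpha subunits of propionyl-CoA carboxylase and methylcrotonyl-CoA carboxylase. Normal medium with serum supplies enough biotin for them, and they make a handy loading check.

A strong smear that depends on both the construct and biotin, together with a full-length fusion, shows that labeling works, so go ahead and scale up. I'd start as follows:

- Keep the labeling conditions that just worked. Typical settings are 50 to 500 µM biotin for 10 to 30 minutes, with longer labeling adding more bystanders.
- Include TurboID alone or GFP-TurboID in the same compartment at similar expression, with three or four biological replicates per condition. Untransfected cells reveal bead background but don't control for nonspecific labeling.
- Stop labeling on ice and wash about five times with cold PBS, because leftover free biotin competes for the beads.
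- Lyse in RIPA with protease inhibitors, and start with 1 to 3 mg of protein per replicate and roughly 50 to 100 µL of magnetic streptavidin bead slurry per mg. Bind for at least an hour, or overnight, at 4 °C.
- Wash twice with RIPA, once with 1 M KCl, briefly with 0.1 M sodium carbonate and then 2 M urea, and twice more with RIPA. Finish with several detergent-free washes and digest on the beads, since biotinylated proteins are hard to elute.

Before committing all the samples, do one small pulldown and blot equal fractions of input and flow-through. If much of the smear remains unbound, add beads or desalt the lysate. The carboxylases will also be prominent in your mass spec results, but should drop out when you compare against the control.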